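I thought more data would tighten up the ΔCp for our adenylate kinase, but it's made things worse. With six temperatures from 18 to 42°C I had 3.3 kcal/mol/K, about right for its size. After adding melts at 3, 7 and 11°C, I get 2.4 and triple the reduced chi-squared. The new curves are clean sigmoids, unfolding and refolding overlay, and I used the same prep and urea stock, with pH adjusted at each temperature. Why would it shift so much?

Your cold points probably lie above the original curve, and because ΔCp comes from curvature, points at the ends have enormous leverage. The tripled chi-squared suggests a systematic error or a failing model. Given your controls, I suspect two-state behavior is failing in the cold, which can make apparent ΔG plateau instead of falling and pull ΔCp down. Clean, reversible sigmoids don't rule that out, so plot the new points against the 18 to 42°C extrapolation and see whether they level off.

Before blaming the protein, check whether the samples were warmer than the setpoint. Cuvettes can run a few degrees above a cold block, and at that end each degree can add 0.1 to 0.2 kcal/mol. Put a thermocouple in a filled cuvette at each setpoint and refit with the measured temperatures, which could rescue the data without new melts. Purge with dry nitrogen to prevent fogging.

If the temperatures are right, plot the m-values and midpoints separately. Cold destabilization shortens the native baseline, which can bias m even in a clean sigmoid. If only m jumps, add low-urea points and fit globally with m varying linearly with temperature.

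Otherwise, the deviation may be real, since ΔCp need not be constant and the native or unfolded state can change in the cold. Compare CD and fluorescence melts at 3°C, and native spectra at 3 and 25°C. Differences beyond ordinary thermal drift suggest an extra state. Agreement doesn't exclude one, so treat any temperature-dependent ΔCp fit as tentative.

Until then, report 3.3 for 18 to 42°C and show the cold points separately. Check that cutoff by dropping 3, 7 and 11°C in succession. With a plateau, ΔCp should rise and then settle, and you can keep any cold points that follow the curve.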